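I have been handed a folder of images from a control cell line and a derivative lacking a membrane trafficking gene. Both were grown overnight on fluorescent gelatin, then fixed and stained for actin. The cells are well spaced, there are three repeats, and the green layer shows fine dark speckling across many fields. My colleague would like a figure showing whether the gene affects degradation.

The speckling extends to places where no cell sits, and this is a trafficking mutant. That could be protease shed on vesicles, which might respond much more strongly than degradation under the cells. If I score only within outlines I lose it, and if I pool everything per cell I blur it.

So I will blind the files, threshold actin, fill the holes and sort the spots by that mask. Inside spots give me the percentage of cells degrading and the count per degrading cell. Outside spots get divided by the field area left after subtracting the mask. That does not correct for how many cells were secreting, so I must check that densities and incubation times matched. I also need a coverslip incubated without cells, to see whether the speckles are just coating flaws.

Could they be footprints? Fixed images cannot tell me. I will request overnight tracking on this same gelatin, because speeds on another coating may not carry over. If the more speckled line is no faster, extra wandering is unlikely, but I will still want protease evidence from the medium before writing "secreted".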